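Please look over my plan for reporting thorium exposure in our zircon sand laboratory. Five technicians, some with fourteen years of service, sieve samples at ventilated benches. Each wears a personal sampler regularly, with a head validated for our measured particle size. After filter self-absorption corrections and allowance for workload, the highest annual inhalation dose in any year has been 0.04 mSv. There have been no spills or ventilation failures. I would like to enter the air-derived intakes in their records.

Go ahead with the air-derived intakes. Urine or lung measurements earn their place when years of substantial dust exposure, an abnormal intake, or doses approaching 5–6 mSv a year make an underestimate both important and detectable.

Your highest dose is 0.04 mSv, more than a hundred times below that range. Even a severalfold error would leave it very small. Long service does not change the decision here, since lung burdens would be far below counting limits and any occupational thorium in urine would be hard to separate from the dietary contribution. Corrected air sampling is the preferred method at this level.

For each technician, multiply the arithmetic mean corrected concentration by hours worked and the breathing rate, which is 1.2 m³/h for light bench work. If the concentration is expressed as thorium-chain alpha activity, divide by six for thorium-232, assuming equilibrium. Enter those values without any extra multiplier, note the sampler and assumptions used, and keep to your current monitoring schedule.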